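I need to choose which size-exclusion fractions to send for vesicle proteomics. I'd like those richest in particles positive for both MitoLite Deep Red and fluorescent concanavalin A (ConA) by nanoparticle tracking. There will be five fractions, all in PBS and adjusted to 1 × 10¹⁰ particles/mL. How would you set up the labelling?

Unequal dye-to-particle ratios would be the obvious concern, but your concentration adjustment removes it. What remains is that your ranking requires two stains to succeed side by side. At such close quarters, one can mask another without sharing its target, so the score may reflect their interaction more than the sample.

ConA can do this to MitoLite, leaving it barely detectable if they are added together. Why is uncertain. Your best fraction could look empty and be thrown away.

Label with MitoLite first, using 1 µL of a titrated working solution for 10 µL of each fraction. Keep the tubes dark at room temperature for, say, an hour. Then add 1 µL of ConA straight in, wait another hour, and make up to 1 mL with PBS. Include matched single stains for each fraction, and work out how much of each channel's positive fraction survives dual staining. Where the loss exceeds replicate differences, try reducing ConA or adding it later before you rank anything.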